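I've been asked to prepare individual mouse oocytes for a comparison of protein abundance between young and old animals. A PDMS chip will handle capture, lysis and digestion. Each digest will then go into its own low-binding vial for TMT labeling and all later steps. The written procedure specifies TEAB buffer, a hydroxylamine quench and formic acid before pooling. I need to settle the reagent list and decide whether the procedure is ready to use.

The key step is to trace where the quench and acidification happen, and here both happen in vials. Hydroxylamine is therefore the right, standard choice.

The case I'd worry about is hydroxylamine meeting formic acid inside PDMS. That produces bubbles and darkens the channels, with a risk of moving sample or blocking flow. For a workflow like that I'd substitute Tris and wait about an hour before acidifying. My chip, however, is finished once digestion ends, and hydroxylamine never enters it.

So I'll collect each oocyte digest separately, label it in TEAB with its assigned TMT channel, and add hydroxylamine at the amount and for the time in our written procedure. Then I'll acidify with formic acid, pool and continue to mass spectrometry. Every vial must be quenched before pooling so that leftover tag can't label another oocyte's peptides.

Having PDMS upstream gives me no reason to alter ordinary vial chemistry. I'll order the reagents as listed.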